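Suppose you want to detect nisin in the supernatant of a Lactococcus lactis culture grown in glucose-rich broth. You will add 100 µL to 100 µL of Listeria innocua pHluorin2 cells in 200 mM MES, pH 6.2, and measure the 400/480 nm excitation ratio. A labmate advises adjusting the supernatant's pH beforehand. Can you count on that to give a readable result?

Yes. With this sensor and lactococcal nisin supernatant, neutralization keeps damage readable.

Let F be emission at 520 nm for each excitation wavelength. Damage lowers cytoplasmic pH, shifting the balance between two peaks, so F400/F480 falls. The ratio therefore presupposes two peaks. Raw, acidic, lactate-rich supernatant can erase both, even in this buffer, yet dividing the dim remainders still gives a number.

Two peaks imply a valley between them, which gives the condition for accepting a ratio:

F440 < (F400 + F480)/2

So titrate to pH 6.2 with 1 M NaOH, read all three wavelengths, and repeat any failing sample at pH 6.2.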